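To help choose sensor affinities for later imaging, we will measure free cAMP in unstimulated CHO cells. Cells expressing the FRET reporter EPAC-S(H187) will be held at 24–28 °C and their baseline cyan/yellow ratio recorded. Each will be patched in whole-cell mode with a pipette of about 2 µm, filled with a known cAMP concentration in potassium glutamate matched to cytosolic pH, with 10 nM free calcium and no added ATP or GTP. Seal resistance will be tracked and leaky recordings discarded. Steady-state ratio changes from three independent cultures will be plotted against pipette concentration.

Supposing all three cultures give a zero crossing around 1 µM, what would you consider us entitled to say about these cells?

In whole-cell mode, the pipette acts as a large reservoir that draws cytosolic cAMP towards its own concentration. The ratio therefore returns to baseline when the pipette matches the cell's original free cAMP, without needing a sensor calibration. Could patching itself stimulate synthesis and shift that point? It would have to sustain production against dialysis through a wide tip, yet no ATP or GTP is supplied and both wash out within minutes. A brief burst would affect neither the steady state nor the baseline recorded beforehand.

You could conclude that these unstimulated, reporter-expressing CHO cells contain roughly 1 µM free cytosolic cAMP at 24–28 °C. Sensors with low-micromolar affinity would suit imaging rises from there.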